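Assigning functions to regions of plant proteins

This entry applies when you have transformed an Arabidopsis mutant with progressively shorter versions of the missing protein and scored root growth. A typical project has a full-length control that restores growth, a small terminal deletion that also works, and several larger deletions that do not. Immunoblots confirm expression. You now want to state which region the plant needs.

1. Mark every endpoint on a predicted structure and a conservation alignment. Cuts within a fold leave fragments that can disable an otherwise competent protein, even at normal abundance. Several such failures may be one artifact repeated.
2. Remove the entire region, using two or three nearby boundaries. This is the decisive step, so do it even when every smaller deletion is dead. Function can return once the fragment is gone.
3. Make the reciprocal truncation, so that each half is assayed alone.
4. Measure roots in independent lines, including those with mislocalized protein, which may still work. Calculate percent rescue as 100 × (line − mutant)/(full-length control − mutant), and plot it by endpoint to expose partial recovery.
5. Match the claim to the constructs. Rescue by a complete deletion shows dispensability under your growth conditions, with any shortfall reported. Failure of partial deletions leaves the question open. Failure of several well-expressed complete deletions supports a requirement, especially with evidence that the remainder folds.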